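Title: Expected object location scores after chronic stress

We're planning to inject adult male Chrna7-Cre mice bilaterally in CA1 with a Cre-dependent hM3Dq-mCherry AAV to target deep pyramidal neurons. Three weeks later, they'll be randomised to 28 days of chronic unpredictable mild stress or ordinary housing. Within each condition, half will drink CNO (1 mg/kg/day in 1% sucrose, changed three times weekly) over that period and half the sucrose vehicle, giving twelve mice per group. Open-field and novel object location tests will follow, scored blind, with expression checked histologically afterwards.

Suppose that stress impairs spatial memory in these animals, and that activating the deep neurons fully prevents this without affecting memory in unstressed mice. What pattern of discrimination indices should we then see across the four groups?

The discrimination index can be taken as time at the moved object minus time at the unmoved object, divided by their sum. Mice that remember the original arrangement favour the moved object and score above zero, while mice that do not remember score near zero.

One concern is that stress or CNO could alter movement or anxiety, and hence object exploration. Because the index is a ratio, a moderate change in overall exploration largely cancels. Distortion would require mice to sample the objects very little or avoid the new location, and the open-field results and total exploration times should reveal an effect of that size.

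Another is that CNO, through conversion to clozapine, could act independently of hM3Dq, since no group receives CNO without the receptor. To mimic the proposed result, it would have to restore memory in stressed mice by itself, which is unlikely at 1 mg/kg spread over a day's drinking. This somewhat limits attribution of a rescue to the targeted neurons, but it does not change the pattern predicted under the stated assumptions. Sucrose, surgery and viral expression are shared by all groups.

The expected result is therefore one low group and three similarly high groups. Unstressed vehicle, unstressed CNO and stressed CNO mice should all prefer the moved object, with indices of roughly 0.2 to 0.4 as an illustration. Stressed vehicle mice should score clearly lower, approaching zero if the impairment is severe. This would appear as a stress-by-CNO interaction, with CNO raising the index only in stressed mice. Full prevention is supported by stressed CNO mice exceeding stressed vehicle mice and lying close to the unstressed groups, with a confidence interval narrow enough to exclude a meaningful remaining deficit.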